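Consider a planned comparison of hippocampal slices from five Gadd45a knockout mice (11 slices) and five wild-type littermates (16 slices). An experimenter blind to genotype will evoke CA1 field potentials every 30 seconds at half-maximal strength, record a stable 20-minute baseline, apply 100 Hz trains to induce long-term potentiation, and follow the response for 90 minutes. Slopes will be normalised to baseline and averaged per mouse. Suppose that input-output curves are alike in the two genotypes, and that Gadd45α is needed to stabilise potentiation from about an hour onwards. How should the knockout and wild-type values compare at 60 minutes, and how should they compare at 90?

Let's draw time along the bottom and normalised slope up the side, with baseline at 100%. After the trains, both curves jump and then settle. Early potentiation relies mainly on modifying existing proteins and moving receptors, so a factor needed for stabilisation from about an hour onwards should leave that stretch largely intact.

Could the two genotypes receive different effective induction? Matching input-output curves tell us that half-maximal stimulation gives comparable single responses, but they don't tell us how synapses cope at 100 Hz. If knockout terminals fatigued faster, we could get less depolarisation, less calcium entry and a less durable potentiation. To explain the result, though, that difference would have to be substantial, and it would probably also reduce potentiation in the first minutes. Nothing we've been given points to a release defect, so we shouldn't build one into the prediction. We can compare the responses during the trains and the early potentiation in the same recordings.

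The other thing to size up is timing. Sixty minutes sits right at the start of the requirement, and losing stabilisation produces a gradual decay. A large gap at that point would need the defect to have begun appreciably earlier than we've supposed. By 90 minutes, the knockout has had about half an hour to fall away, which should allow separation but needn't bring it back to baseline.

So at 60 minutes we expect the genotypes to be about equal, with the knockout at most slightly lower. At 90 minutes we expect the knockout to be lower, declining towards baseline while the wild type holds its potentiation. As a rough illustration only, both might sit near 145–150% at 60 minutes, with the wild type still near 145% and the knockout near 120–130% at 90. The signature is a gap that opens late and widens.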